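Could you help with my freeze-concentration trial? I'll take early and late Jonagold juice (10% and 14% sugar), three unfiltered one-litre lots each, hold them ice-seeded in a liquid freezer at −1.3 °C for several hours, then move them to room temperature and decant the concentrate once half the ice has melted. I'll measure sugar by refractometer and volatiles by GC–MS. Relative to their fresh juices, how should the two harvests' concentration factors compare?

Let's start with where each juice freezes, because we only concentrate it if ice grows. Apple sugars are mostly fructose, with glucose and sucrose, so we can use an average molar mass of roughly 200. At 10% sugar we have about 0.56 moles per kilogram of water, giving a freezing point near −1.0 °C. At 14% we have about 0.81, giving −1.5 °C. Acids and minerals lower both slightly.

That difference would hardly matter in a much colder freezer, but our −1.3 °C setting falls between the two. The early juice can freeze until its liquid reaches roughly 12% sugar, making at most about 15–20% ice. The late juice stays above its freezing point, so its seed ice melts, however long we wait.

Then we melt half the ice. That leaves under a tenth of the early juice frozen, and with so little temperature difference driving heat removal, several hours may yield considerably less.

We should therefore expect a factor of roughly 1.1 at best for the early harvest and 1.0 for the late, which will have no ice to decant from. Volatiles should broadly follow, although handling losses could hide such small gains. To compare the harvests usefully, we should measure each freezing point, set the bath a couple of degrees below it, and freeze to the same ice fraction before thawing. We would then expect similar factors, perhaps slightly lower for the more viscous late juice.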